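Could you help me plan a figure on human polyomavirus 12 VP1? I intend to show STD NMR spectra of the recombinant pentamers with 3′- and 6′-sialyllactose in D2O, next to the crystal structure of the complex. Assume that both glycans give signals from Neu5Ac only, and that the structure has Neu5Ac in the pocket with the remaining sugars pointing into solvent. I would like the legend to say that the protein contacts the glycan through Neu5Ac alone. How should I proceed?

Your legend is right. I would object if it depended on missing signals alone, since the New Jersey polyomavirus protein also gives a Neu5Ac-only spectrum while needing more than Neu5Ac. There, galactose makes up close to a third of the interface without appearing in the spectrum, and 2 mM Neu5Ac methyl glycoside gives no detectable binding. That is why one usually checks the glycoside and a second linkage before dismissing the neighbouring sugar.

You have both linkages binding and a structure in which only Neu5Ac touches the protein. Together those settle the matter for human polyomavirus 12, so you need no further samples.

1. Plot each difference spectrum beneath its reference, and label the Neu5Ac resonances.
2. Mark the equatorial H3 of Neu5Ac, whose shift lets readers tell the two linkages apart.
3. Orient the structure so that the lack of contacts beyond Neu5Ac is easy to see.
4. Cite both kinds of evidence in the legend, and write that this VP1 engages sialyllactose through Neu5Ac alone.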